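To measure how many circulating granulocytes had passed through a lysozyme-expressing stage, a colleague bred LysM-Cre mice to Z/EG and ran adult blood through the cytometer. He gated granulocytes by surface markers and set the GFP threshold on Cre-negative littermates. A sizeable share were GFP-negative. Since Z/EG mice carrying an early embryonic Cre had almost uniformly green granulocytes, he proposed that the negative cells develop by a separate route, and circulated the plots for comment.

The separate route is not yet supported. The embryonic control shows that granulocytes express Z/EG once it has recombined, but leaves open whether it can still recombine when LysM-Cre acts. In blood, Z/EG can stay unrecombined, with a methylated promoter, despite exposure to Cre.

The most useful next step is to cross LysM-Cre to ROSA26-YFP and compare labelled granulocytes as a fraction of all granulocytes, mouse by mouse, at the same age. He should validate each reporter with both an early Cre and one known to act at the myeloid stage. If the reporters disagree, he should sort the negative granulocytes for genomic PCR. A recombined allele would indicate failed expression or detection, whereas an intact one would not prove that Cre was absent.

Swapping drivers alone is insufficient. In the postnatal nose, P0-Cre and Wnt1-Cre can both leave receptor neurons dark beside labelled cells with CAG-CAT-EGFP, yet P0-Cre labels some with ROSA26-lacZ. The cause there is unsettled, and laboratories report mixed outcomes, so he must check for reporter differences in his own colony.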